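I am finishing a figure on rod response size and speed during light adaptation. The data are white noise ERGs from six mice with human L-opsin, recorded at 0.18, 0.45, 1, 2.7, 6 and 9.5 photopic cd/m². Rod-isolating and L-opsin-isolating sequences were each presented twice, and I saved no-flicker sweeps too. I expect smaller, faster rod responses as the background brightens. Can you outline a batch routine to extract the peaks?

Most routines locate a minimum and then the next maximum, which gives convincing values even when the waveform has turned upside down. Your top three backgrounds lie where that can happen. At approximately 2.5 to 10 cd/m², the rod-isolating stimulus can yield an inverted cone-like trace only slightly smaller than the L-opsin one, and its inverted P1 gets scored as N1.

Put a classification stage ahead of the search. Have the code cross-correlate each sweep with pigment excitation, then flag responses that resemble the no-flicker noise or disagree between repeats, as may happen at 2.7 cd/m². For the rest, calculate r, unsquared, against two templates: your 0.18 cd/m² rod trace and minus the same-background L-opsin trace.

Pass only clear rod matches to the peak finder. It should reference both troughs to the initial 6 ms, P1 to N1, and times to zero lag. Leave inverted levels blank in the rod plots and draw them alongside with their original sign.

This reversal is not found consistently between labs, so inspect the overlays before accepting any cutoff.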